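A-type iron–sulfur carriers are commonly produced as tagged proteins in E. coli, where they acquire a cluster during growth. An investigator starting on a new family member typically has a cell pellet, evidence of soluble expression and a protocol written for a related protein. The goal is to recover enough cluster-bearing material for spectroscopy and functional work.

A failed glovebox preparation could wrongly condemn a usable protein. Unlike ISCA2, tagged mouse ISCA1 can precipitate anaerobically yet keep transferable [2Fe–2S] in air. Reports are mixed, so test your protein by purifying half a pellet each way in identical buffers. Compare spectra first, since oxygen can change a cluster's type or site without unloading it. If they differ, favor anaerobic purification. If they match, maximize soluble, loaded protein. If only air succeeds, confirm the cluster type independently, for example by whole-cell Mössbauer spectroscopy. Keep transfer assays anaerobic regardless.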